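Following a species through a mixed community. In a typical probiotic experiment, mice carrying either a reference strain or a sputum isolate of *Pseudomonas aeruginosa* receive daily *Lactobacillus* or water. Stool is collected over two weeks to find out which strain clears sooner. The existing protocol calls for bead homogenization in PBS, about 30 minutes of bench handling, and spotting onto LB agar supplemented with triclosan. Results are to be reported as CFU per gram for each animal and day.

The central change to this protocol is to stop PBS-exposed cells from landing on LB-triclosan. Either treatment is tolerated alone. In sequence, they can leave much of a viable population uncounted, so a strain may seem to be clearing while it is still present. Some strains are barely affected, whereas others can be underestimated in stool by an order of magnitude. Sparse platings apparently suffer more than dense ones, which rules out a standard conversion factor.

The simplest remedy is to retain PBS and pour triclosan-free Vogel–Bonner minimal (VBM) agar, whose selectivity comes from what the organism can metabolize. A laboratory committed to triclosan should instead remove PBS from every stage and use LB broth, kept cool and handled promptly to limit multiplication. That alternative is supported for pure cultures and must be verified with stool.

Before sampling, grow three separate cultures of each strain. Split each between LB and PBS, reproduce the real bench time and temperature, and plate both portions on plain LB and the intended selective medium. Recovery is the selective count divided by the plain count, and the adopted combination should give about one for both strains. Merely streaking a fresh culture on triclosan misses the effect. Also plate stool from uninoculated animals, including probiotic recipients, to make sure other organisms are suppressed.

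On each sampling day, disperse a weighed pellet in 1 mL of the validated liquid. Prepare successive dilutions of 20 µL into 180 µL and plate several. Each should give about a tenth as many colonies as the last, and an abrupt collapse calls for repeating on VBM. Multiply colonies by the dilution factor and homogenate volume, then divide by plated volume and pellet mass, using milliliters and grams.

Local validation matters because the supporting evidence is narrow and the cause is unexplained. Other buffers, exposure times and triclosan doses cannot be assumed to behave the same way.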